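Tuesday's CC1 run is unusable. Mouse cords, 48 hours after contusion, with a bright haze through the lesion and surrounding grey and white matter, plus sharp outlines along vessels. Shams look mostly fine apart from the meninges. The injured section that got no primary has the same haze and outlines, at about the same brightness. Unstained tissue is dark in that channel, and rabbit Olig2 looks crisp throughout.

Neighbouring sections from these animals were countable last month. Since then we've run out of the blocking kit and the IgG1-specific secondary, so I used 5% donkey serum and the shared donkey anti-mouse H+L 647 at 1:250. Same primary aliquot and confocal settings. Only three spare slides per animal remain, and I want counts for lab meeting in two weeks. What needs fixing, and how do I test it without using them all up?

Your H+L secondary is almost certainly detecting mouse IgG that leaked into the injured cord, as the no-primary control indicates. Donkey serum won't block that, so restore both the mouse-on-mouse block and a subclass-specific secondary.

Before ordering, check your primary's label and last month's secondary. CC1 is normally IgG2b, which an IgG1-specific secondary shouldn't detect. If you really used anti-IgG1, recheck last month's staining before trusting those counts.

Order now and pilot on one injured slide, separating sections with a hydrophobic pen:

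- Give one section the block, CC1 and cross-adsorbed anti-IgG2b at about 1:500.
- Treat a second identically but omit CC1.
- If sections allow, repeat that pair, blocking instead with unconjugated anti-mouse Fab fragments at about 50 to 100 µg/ml for two hours, then washing well before the primary.

At Tuesday's confocal settings, you want a dark no-primary lesion and distinct CC1 cell bodies around Olig2 nuclei. Once you have that, stain one slide per animal together, including shams, and keep the rest in reserve. Count only CC1 cells with an Olig2-positive nucleus, since grey matter neurons near a recent contusion may label with CC1 even in a clean run.

If haze persists, use directly conjugated CC1 or rabbit anti-ASPA with goat anti-Olig2. Meanwhile, Tuesday's Olig2 channel can give you total lineage counts for lab meeting without using another slide.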